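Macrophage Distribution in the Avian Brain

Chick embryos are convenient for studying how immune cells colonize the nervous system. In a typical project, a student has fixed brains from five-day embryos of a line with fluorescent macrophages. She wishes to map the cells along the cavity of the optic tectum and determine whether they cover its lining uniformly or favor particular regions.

Most workers would first mount frozen sections on slides, expecting the glass to keep everything in position. Cells on a ventricular lining, however, have no tissue around them and can detach and gather elsewhere. Staining uncovered floating slices is also unsafe, since it can empty some areas while sparing others, imitating regional preference.

A trustworthy map depends on **embedding twice**. First surround the unopened brain with agarose and prepare vibratome slices roughly 500 µm thick. Then, before any avoidable rinse, let fresh agarose fall gently onto each slice so that it covers the exposed lining. A 2–3% low-melting gel near 37°C is a sensible starting point. Allow it to harden under a coverslip, take the glass off, and immunostain with the gel in place, using ZO-1 to define the lining. Count attached reporter cells per area in uniformly stained confocal planes away from the cuts.

The approach rests on sparse evidence from mice. For chick, photograph the same fluorescent cells before and after staining, and confirm that they have stayed put before interpreting any gap.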